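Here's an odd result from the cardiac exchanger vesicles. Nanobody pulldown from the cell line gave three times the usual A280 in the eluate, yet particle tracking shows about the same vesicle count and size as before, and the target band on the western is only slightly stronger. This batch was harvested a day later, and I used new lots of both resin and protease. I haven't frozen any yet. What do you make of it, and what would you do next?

The extra A280 is most likely soluble material, and you probably have about your usual yield of vesicles. Particle tracking cannot see free protein, and both it and the western argue against a threefold gain. The prep should be recoverable.

My first suspect is the new protease lot, which may contain more protein per unit of activity, a carrier protein or an absorbing additive. Next is nanobody shedding from the new resin. Third is host protein or nucleic acid from the later harvest, particularly if viability had dropped.

To tell them apart, run a Coomassie gel of this eluate beside a previous one, the protease at its working dilution, and mock elutions of unused resin with and without protease. Measure the A280 of those controls too. A strong band matching the protease implicates that lot, a band near 15 kDa from resin alone indicates nanobody, and many new bands point to the cells. Also take a spectrum from 240 to 350 nm. A peak near 260 nm suggests nucleic acid, while a raised baseline above 320 nm means scattering from aggregates or resin fines.

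I wouldn't freeze it as it stands, because free protein will cost you contrast. Keep it on ice, save an aliquot, spin briefly to remove fines, and run the rest today over Superose 6 or Sepharose CL-2B in detergent-free buffer. The vesicles will elute in the void, and a large later peak would confirm the diagnosis. Run those later fractions on the gel even if they look minor, because light scattering inflates the void peak. If you have no column ready, pellet at 100,000 g for 45 minutes and resuspend gently. Then concentrate to your usual particle count and make grids, since matching your usual A280 in the crude eluate would leave you with about a third as many vesicles.

For the next prep, titrate down the protease or prewash the resin more thoroughly, according to the gel. If the cells were responsible, return to the earlier harvest and add nuclease during lysis. I'd keep the column even once the A280 is back to normal, since a well-washed eluate can still carry enough small material to lower contrast. Drop it only if the direct eluate images as well at the same vesicle count.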